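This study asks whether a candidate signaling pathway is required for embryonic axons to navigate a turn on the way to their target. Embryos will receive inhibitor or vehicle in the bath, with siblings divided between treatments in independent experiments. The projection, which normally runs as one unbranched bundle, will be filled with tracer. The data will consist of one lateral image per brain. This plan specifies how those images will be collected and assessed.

The primary outcome will be the tract's greatest width beyond the turn divided by its width at the turn. Loss of guidance often stops many axons at a turn while the remainder travel normally to the target. Angle, length and target arrival reflect that remainder and can all miss the defect.

1. Treatment will begin before axons reach the turn. Labeling will wait until most control axons have reached the target, because immature tracts taper anyway.
2. Pilot controls will establish landmarks for the turn, a rule for tract edges and the far boundary of the search.
3. A blinded scorer will measure W1 at the turn, perpendicular to the tract, and W2 at the widest point beyond it.
4. W2/W1 will be calculated for every well-filled brain, whether or not its target is innervated. W2 will be zero when axons reach the turn but none pass. Tracts ending before the turn will be counted separately.
5. Ratios will be compared with sibling controls, accounting for experiment. Angle, straying and loosened bundling will be recorded separately, since a whole tract can turn wrongly without thinning.
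6. If the ratio falls, both widths will be inspected. Spreading at the turn can mimic a stall, just as spreading beyond it can conceal one. Endings clustered at the turn will support stalling, whereas scattered endings will prompt a later time point to test for slow growth.
7. To locate the drug's action, a dominant-negative construct will be electroporated into tissue around the turn, sparing the projecting neurons. Similar narrowing will implicate that tissue. Local guidance cue transcripts will also be assayed.

The ratio will not be reported as a fraction of axons stalled, because width only approximates number. Support for it comes from one choice point, so the pilot controls will also be used to check that it is consistent in this tract.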